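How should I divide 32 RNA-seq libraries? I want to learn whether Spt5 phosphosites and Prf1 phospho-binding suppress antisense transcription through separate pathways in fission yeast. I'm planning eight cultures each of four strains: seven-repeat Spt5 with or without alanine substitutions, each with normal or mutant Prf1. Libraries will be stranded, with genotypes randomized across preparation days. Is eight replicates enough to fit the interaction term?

Best answer. Batch effects are the usual concern, but randomizing the preparation days deals with those.

What replication cannot fix is a modification common to every sample. An interaction term describes the background in which it was measured, and a seemingly neutral background change can make that term large. More cultures just estimate the same background-dependent answer more precisely.

All your strains have seven repeats where native Spt5 has eighteen. For reporter silencing, that turns epistasis between these mutations into strong synergy. I can't say that antisense transcription will follow suit, but if it does, you would confidently report two pathways on the strength of a truncation.

Treat length as a third mutation, even if the short control looks wild-type and the phosphosite mutant looks the same at both lengths. Before sequencing, build the fully substituted eighteen-repeat allele at the endogenous locus. Then divide your libraries among all eight combinations of length, site and Prf1 genotype, with four biological replicates each. Fit the site-by-Prf1 interaction separately at each length and report its confidence interval. Assign pathways from the eighteen-repeat estimate, and if that is too imprecise, add further replicates to those four strains first.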